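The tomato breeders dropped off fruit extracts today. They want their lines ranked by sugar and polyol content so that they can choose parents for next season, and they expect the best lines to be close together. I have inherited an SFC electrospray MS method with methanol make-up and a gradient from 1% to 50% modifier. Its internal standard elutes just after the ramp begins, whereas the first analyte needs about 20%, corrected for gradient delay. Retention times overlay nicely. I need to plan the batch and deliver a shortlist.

My ranking can only be as good as the peak I divide by, and that peak currently elutes in almost pure CO2. The electrospray can pulse there even with make-up, and tidy retention overlays would not reveal it. One randomly small standard area would lift every sugar in that injection and could promote an ordinary line to parent. With independent errors, ratio CV ≈ √(analyte CV² + standard CV²), where CV is the coefficient of variation, so precise sugar peaks cannot rescue me.

Nothing I want elutes before 20%, so I will try starting at 16%.

This fix is not well established, and our source may be fine already. I will inject a spiked fruit pool six times at each start and compare CVs for the standard, the analytes and their ratios, looking for scatter peculiar to early peaks. The first sugars must still separate. If the standard lands in the solvent front or worsens precision, I will switch to a labelled sugar from the middle of the run. Only then will I calibrate and rank the lines.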